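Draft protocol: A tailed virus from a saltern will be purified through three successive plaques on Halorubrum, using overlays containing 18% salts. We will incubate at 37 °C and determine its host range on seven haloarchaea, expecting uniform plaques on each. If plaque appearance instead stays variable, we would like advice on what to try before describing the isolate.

Comments: The draft relies on one repeated operation both to isolate the virus and to vouch for the isolation. Anything able to accompany the target through that operation once may do so again, and its properties will be recorded under the target's name.

Variable plaques needn't mean a mixture, and uniform ones wouldn't exclude it. But a second virus could add archaea to your host list that the first cannot infect. Bacteriophage stocks can retain two unrelated members after three rounds, perhaps because particles adhere or the host releases a resident virus. Whether yours behaves similarly needs testing, and further picking alone wouldn't tell you. Attribute the range to the stock while you do the following.

1. Sequence the assayed lot, assemble de novo, and inspect all well-covered contigs and any mixed bases.
2. Measure capsids and full tails on many intact particles by electron microscopy, keeping size groups apart.
3. Given two genomes and two particle types, look for tape measure genes. Pair them tentatively with the tails if the length ratios agree and the difference clearly exceeds measurement scatter.
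4. Type plaques from every susceptible host by genome-specific PCR, including uninfected lawn.
5. If the stock is mixed, attempt separation on different hosts, then verify and retest each member.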